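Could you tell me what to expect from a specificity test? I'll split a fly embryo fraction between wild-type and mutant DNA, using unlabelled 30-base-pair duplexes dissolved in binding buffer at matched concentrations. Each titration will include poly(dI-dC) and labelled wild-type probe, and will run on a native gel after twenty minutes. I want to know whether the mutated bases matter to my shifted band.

Unequal competitor doses are the usual worry, but yours are matched. Dividing extract between two DNAs does recall a bead pull-down, where an extensive surface gathers molecules through many weak contacts. There, unrelated proteins swamp the mass spectrometry list, and some real factor turns up on the mutant beads, which is why people cross the supernatants onto fresh beads.

That problem requires a support whose whole catch is collected and identified. Your duplexes are dissolved, and you collect no eluate, so run the ordinary parallel competition.

If those bases matter, wild-type DNA should weaken the band at lower concentrations than mutant DNA does. If both compete equally across the titration, you have no evidence that they do. Compare each series with the usual lane lacking competitor.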